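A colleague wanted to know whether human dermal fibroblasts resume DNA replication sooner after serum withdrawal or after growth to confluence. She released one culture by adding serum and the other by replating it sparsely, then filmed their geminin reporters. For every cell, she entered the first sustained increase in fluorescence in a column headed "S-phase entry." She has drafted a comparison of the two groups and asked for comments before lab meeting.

The column currently measures APC/C-Cdh1 inactivation and should be renamed accordingly. Turning it into S-phase entry requires a separate offset for each culture.

Her shortcut is reasonable for cycling cells, where reporter onset and replication come close together. Following mitogen starvation, though, MCF10A cells take about an hour after onset to show EdU incorporation. That value is not well established and cannot simply be transferred to fibroblasts. Nor can she assume that any lag cancels between her groups. Replication stress is a possible, unproven cause, and it may depend on how cells became quiescent. Unequal lags could create, hide or reverse a modest difference in entry time.

I recommend that she film three conditions together: serum-restored, replated and continuously cycling. While plenty of cells are entering S phase, she should give a 10–15 minute EdU pulse, fix without a chase, and link each nucleus to its movie.

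She should locate onset, t0, by fitting F(t) = a + b·t + c·max(0, t − t0) near the upturn. The original movies need the same fit, because an offset is valid only for the detector used to measure it.

Within each condition, she should bin cells by the interval between onset and fixation. Widths of 20–30 minutes, with upwards of 50 cells per bin, are a sensible target. The offset, d, is where median EdU becomes persistently higher than in reporter-low G1 cells. She can then redo the comparison using t0 + d − release time, with each culture's own d.

The cycling control should give a value close to zero, and independent repeats should agree. A log-scale plot of single-cell EdU will help reveal early starters that the median misses. Her conclusion should refer to when synthesis becomes detectable in each population, since individual cells vary and very slow synthesis can be missed.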